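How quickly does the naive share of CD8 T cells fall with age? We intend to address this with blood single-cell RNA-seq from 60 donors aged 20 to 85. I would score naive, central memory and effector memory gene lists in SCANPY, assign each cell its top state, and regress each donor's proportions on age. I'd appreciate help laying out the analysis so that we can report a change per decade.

A signature score reflects both a cell's state and how well the control genes match the markers. SCANPY draws controls from expression bins, and the top bin is so wide that, in blood cells, abundant markers give each list its own offset. One state can then absorb cells from the others, distorting your age slope before you fit anything.

Get the labels right first:

1. Combine normalized CD8 T cells from all donors so that everyone is scored against the same controls.
2. Run Adjusted Neighborhood Scoring (ANS), which labels T cell states more accurately than binned scoring. It compares each marker with 100 genes matched to its average expression, omitting markers among the 50 most expressed genes.
3. Assign each cell its highest-scoring state. Weakly specific markers will still cause errors, so compare with surface protein labels if you have them.
4. Count each state per donor.

Then fit a beta-binomial regression of naive counts out of total CD8 counts, with age in decades and batch as predictors. Report the trend from the ANS labels.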